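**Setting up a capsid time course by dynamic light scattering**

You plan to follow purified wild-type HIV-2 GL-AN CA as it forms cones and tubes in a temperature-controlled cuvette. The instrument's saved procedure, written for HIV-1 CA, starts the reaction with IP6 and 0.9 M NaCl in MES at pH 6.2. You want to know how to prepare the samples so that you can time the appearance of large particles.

**Likely problem:** The saved procedure may show almost no growth even with good protein. GL-AN CA assembles poorly or not at all in NaCl, whichever instrument watches it. With IP6 and about 1 M glutamate, it starts within seconds to minutes. Replacing only the salt would leave you with mostly spheres at pH 6.2.

**Fix:** Warm the cuvette to 37 °C. Mix to final concentrations of 200 µM CA, 1 M potassium glutamate, 1 mM IP6 and 50 mM potassium HEPES, pH 7.0. Record immediately and continue for an hour. Enter this buffer's viscosity and refractive index before interpreting sizes.

**Check:** Outcomes vary among laboratories, so run aliquots of one preparation in 1 M sodium glutamate, 1 M NaCl and 3 M NaCl, holding the other conditions constant. Examine each by electron microscopy, because scattering alone cannot distinguish capsids from clumps.

**Decision:** Keep NaCl if it matches glutamate in speed and particle shape. Otherwise, save the potassium glutamate recipe as your HIV-2 procedure.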